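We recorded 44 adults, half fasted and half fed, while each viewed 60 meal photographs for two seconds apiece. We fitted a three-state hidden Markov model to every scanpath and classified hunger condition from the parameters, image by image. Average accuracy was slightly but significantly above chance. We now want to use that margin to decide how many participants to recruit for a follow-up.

First derive what that margin depends on. Two seconds yield only a handful of fixations, which many models can explain. Fitting climbs from a random start to a local optimum, so accuracy is A(X, y, s), a function of gaze X, labels y and seed s.

Averaging over images can leave seed variation as large as a small effect. Permutation changes y while holding s fixed, so it cannot expose that variation. Your significance could therefore disappear on refitting.

It follows that you must vary s. Fix S ≥ 10 seeds beforehand, and repeat all fitting and cross-validation under each, learning scaling, one principal component and the classifier from training folds only. Apply the same 2,000 participant-level shuffles to every seed. Shuffled accuracy should average near 50%, and much more suggests leakage. Report each seed's mean, median, chance level and p-value.

For planning, use Ā = ΣA/S minus empirical chance. Add seeds until the between-seed standard deviation divided by √S is small beside that margin. Participant sampling uncertainty still remains. If significance varies across seeds, the margin is a fragile basis for recruitment.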